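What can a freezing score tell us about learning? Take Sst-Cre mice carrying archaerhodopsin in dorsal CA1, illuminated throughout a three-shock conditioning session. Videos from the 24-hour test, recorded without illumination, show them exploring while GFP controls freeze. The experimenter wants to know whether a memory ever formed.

Silence the same cells again, using two minutes off, three on and two off, in both novel and training chambers in counterbalanced order.

The reasoning starts at encoding. Disinhibited pyramidal cells probably joined the memory preferentially, so reactivating them may require the same disinhibition. Absent and inaccessible memories therefore both predict low laser-off freezing. Only the latter predicts reversible light-evoked freezing that depends on earlier light-shock pairing. Somatostatin silencing can evoke this even somewhere new, whereas other manipulations may also need the training chamber. Labs disagree, so check ON minus first OFF against GFP controls and opsin mice shocked without light.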